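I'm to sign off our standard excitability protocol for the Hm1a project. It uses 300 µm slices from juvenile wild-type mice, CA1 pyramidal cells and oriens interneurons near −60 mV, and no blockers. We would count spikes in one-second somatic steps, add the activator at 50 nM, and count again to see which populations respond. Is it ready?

Every stimulus on this sheet arrives by an artificial shortcut. A shortcut tests only what lies after it, so a change in the omitted part can pass for no change at all. For us, the omitted part is probably dendritic amplification of synaptic input. Step rates can hold steady under Hm1a, and we would list responsive populations as unresponsive.

It needs a synaptic test before I sign. I'll add Schaffer collateral stimulation, ten shocks at 1 Hz, titrated in each cell to four to six spikes so that a small boost can tip the outcome. Nobody is to touch the intensity between baseline and drug. We'll compare the group change in spike probability with vehicle over the same interval, and I'll enter the expected result as an increase in both interneurons and pyramidal cells, with inhibition left unblocked.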